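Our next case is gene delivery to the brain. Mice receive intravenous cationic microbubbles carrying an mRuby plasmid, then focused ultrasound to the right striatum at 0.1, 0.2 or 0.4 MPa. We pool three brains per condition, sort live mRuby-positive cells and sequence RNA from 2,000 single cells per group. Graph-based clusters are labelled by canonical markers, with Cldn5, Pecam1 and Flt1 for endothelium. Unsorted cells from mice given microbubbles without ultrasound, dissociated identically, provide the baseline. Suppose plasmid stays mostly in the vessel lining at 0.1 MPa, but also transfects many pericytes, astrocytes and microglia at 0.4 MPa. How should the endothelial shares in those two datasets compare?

Let's start with what sorting and single-cell sequencing handle best: sturdy, separate cells, like those in blood or culture. Reading counts as tissue proportions assumes that every type is released singly and survives equally. Adult brain meets that only partly. Astrocytes lose processes and often die, while pericytes share a basement membrane with endothelium and can remain attached to it.

Could those losses erase our difference? Suppose, purely for illustration, that transfected cells are 90% endothelial at 0.1 MPa and 40% at 0.4 MPa. If we recover other cells only a third as efficiently as endothelium, we see about 96% and 67%. The gap narrows but remains obvious among 2,000 cells. To erase it, we would have to lose nearly all three additional populations, and microglia generally survive dissociation well. Endothelial-pericyte doublets could also pad the endothelial count, but we can recognise them by Pdgfrb or Rgs5 alongside Cldn5.

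We therefore expect endothelium to dominate the 0.1 MPa dataset and form a clearly smaller share at 0.4 MPa, where pericyte, astrocyte and microglial clusters grow. These are shares of recovered reporter-positive cells, so the fall needn't mean that fewer endothelial cells were transfected.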